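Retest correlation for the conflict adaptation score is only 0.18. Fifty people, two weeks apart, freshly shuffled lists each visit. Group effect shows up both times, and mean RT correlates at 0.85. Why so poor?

Most likely nothing went wrong. Conflict adaptation is a difference between two differences, so it accumulates the noise of four cell means while subtracting away the stable differences in speed that give mean RT its 0.85. A group effect only requires people to shift in the same direction, whereas a retest correlation requires them to differ consistently.

For illustration, with a trial SD of 150 ms and 100 trials per cell, each person's score has a standard error of 30 ms. If true scores have an SD of 15 ms, the expected reliability is 0.20. Your estimate is also imprecise, with a 95% interval of roughly -0.10 to 0.44.

The quickest check is split-half reliability within each visit. Label trials by previous and current congruency first, split randomly within cells a few thousand times, and apply the Spearman-Brown correction to the average correlation.

- If it is low at both visits, as I'd expect, trial noise is swamping individual differences. More trials help, but reaching 0.7 in my example would take over 900 per cell.
- If it is low and scores track each list's feature repetitions, shuffling is adding noise of its own. Balance the transitions, avoid word and colour repetitions, and use matched lists at both visits.
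- If it is respectable, suspect practice or day-to-day state, once you've checked those list differences. Add a longer practice block, test at the same time of day, and average across sessions.

With the existing data, exclude errors, post-error trials and block openers, and check the scatterplot for outliers. Then fit a trial-level hierarchical model, for example in brms, with correlated adaptation slopes for the two visits. That estimates stability allowing for trial noise, though the interval may be very wide.

If the between-person variance is tiny, keep the score for group comparisons and experimental manipulations, where it can work well, and avoid using it to rank people or correlate with traits.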